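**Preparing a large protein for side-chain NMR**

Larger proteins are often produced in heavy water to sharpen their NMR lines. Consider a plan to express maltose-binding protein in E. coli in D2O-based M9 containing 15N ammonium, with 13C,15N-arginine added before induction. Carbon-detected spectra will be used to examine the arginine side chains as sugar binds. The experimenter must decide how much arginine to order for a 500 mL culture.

It is tempting to order a little and expect proportionally smaller signals. Yet incorporation need not follow dose in proportion. For ubiquitin expressed in BL21(DE3) in ordinary M9, it remains low through about 40 mg/L and becomes high, though incomplete, at 80–120 mg/L. A frugal dose there wastes the isotope.

The pattern has not been established for other proteins or for D2O media, and laboratories differ in what they find. The higher range is therefore a starting point to verify. For 500 mL it requires 40–60 mg of free arginine, or 48–72 mg of hydrochloride. If that is unaffordable, first try reducing the volume at the same concentration, at the cost of some protein.

To verify the dose, grow small cultures at 0, 40, 80 and 120 mg/L in the actual deuterated medium, with the intended timing. Determine the labeled fraction of arginine-containing peptides by mass spectrometry against the zero-dose control. Allow for deuteration and for the medium's 15N, which shrinks the mass shift.

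Order enough for 120 mg/L plus the pilot, and scale up at the lowest dose that proves adequate.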